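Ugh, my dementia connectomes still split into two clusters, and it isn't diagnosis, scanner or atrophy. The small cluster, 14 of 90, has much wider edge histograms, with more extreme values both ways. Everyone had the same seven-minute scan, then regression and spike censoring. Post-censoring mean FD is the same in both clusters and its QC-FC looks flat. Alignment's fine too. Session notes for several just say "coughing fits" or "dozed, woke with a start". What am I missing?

My best bet is that those 14 have far fewer frames left after censoring. Correlations estimated from less data are noisier, which widens the histogram in both directions. Coughing or waking with a start can wipe out long stretches, while post-censoring FD looks normal because it only describes the surviving frames. QC-FC against that FD can therefore look flat while connectivity still depends on data loss.

Rerun QC-FC against the proportion of frames retained (equivalent to the number censored, as your scans are equally long), within each scanner. Compare the resulting correlations with a null made by shuffling that proportion across people, where over 95% overlap is a conventional target. Even this can miss noise with no consistent sign, so also plot each person's edge standard deviation against retained frames and residual degrees of freedom. Then cut a few clean participants down using the small cluster's censoring masks and rerun the denoising. If their histograms widen and they switch clusters, you have your answer.

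- If it's data loss, require about four to five clean minutes and trim everyone to the same frame count. Check the regression too, since 36 confounds, spike regressors and band-pass filtering can use up nearly all the degrees of freedom in seven minutes. A leaner confound model with high-pass filtering alone may rescue several people.

- If frame counts are similar, suspect spikes leaking into the retained data. Regressing or filtering before censoring lets big events distort the fit and ring into neighbouring frames. Fit the regression on good frames only, interpolate over bad ones before filtering, and censor one frame before and two after each event. Carpet plots and DVARS should show any leftovers.

- If those look clean, consider drowsiness and breathing changes, which produce large, slow, widespread fluctuations. These usually shift edges positive, but can widen both tails after global signal regression. Look for broad bands in the carpet plots and compare global signal amplitude before denoising.

Repeat QC-FC for both motion and data loss after any change, and settle denoising and exclusions before testing diagnosis. If exclusion costs too many people, use shrinkage estimates of connectivity, adjust for retained degrees of freedom, and report results with and without the 14. Check whether those you drop are more impaired, since that could bias the sample. I wouldn't interpret the clusters as subtypes unless they survive matching on data quantity.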